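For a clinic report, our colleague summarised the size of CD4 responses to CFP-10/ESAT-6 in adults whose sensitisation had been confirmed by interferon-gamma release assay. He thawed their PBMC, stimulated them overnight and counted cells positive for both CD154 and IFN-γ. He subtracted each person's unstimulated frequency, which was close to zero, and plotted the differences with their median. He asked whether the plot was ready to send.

Overcounting is a concern when CD154 alone, with its high overnight background, decides who is sensitised. Reports from different laboratories conflict, so anyone using it that way should check it in release-assay-negative and release-assay-positive donors.

His gate, however, requires IFN-γ in the same cell, so CD154-only events never enter the count. Background is minimal, and he is measuring response size in people whose status is already known. Stimulated minus unstimulated frequency is the appropriate summary, and the plot can go out as drawn.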